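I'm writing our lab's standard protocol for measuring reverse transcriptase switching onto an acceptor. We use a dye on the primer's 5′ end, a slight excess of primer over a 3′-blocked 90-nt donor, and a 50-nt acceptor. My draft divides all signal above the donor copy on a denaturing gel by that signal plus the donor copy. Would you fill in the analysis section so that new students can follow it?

Label your present ratio an upper bound, and add a sequencing stage. Products at the expected 140 nt can lack acceptor, because an enzyme may jump inside another donor. It may also enter at the blocked end, and your spare primer may initiate directly at template ends. The evidence comes from one group II intron enzyme, so test yours as follows.

1. Include a lane without acceptor and one without donor, and verify annealing by native electrophoresis. Extra donor should reduce free primer but adds competing targets.
2. Record U for complete unswitched copies, counting non-templated additions, and I for every longer region.
3. Sequence each excised region by a route that works whether or not acceptor is present.
4. Express two counts as fractions of all reads: properly primed, complete donor copies (c), and those copies extending into acceptor (a).
5. Calculate percent switching as 100 × Σ(I × a) / [U + Σ(I × c)], noting that this is unvalidated and sensitive to amplification bias.

Permit gel-only analysis for conditions where both the reads and the acceptor-free lane show negligible side products.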